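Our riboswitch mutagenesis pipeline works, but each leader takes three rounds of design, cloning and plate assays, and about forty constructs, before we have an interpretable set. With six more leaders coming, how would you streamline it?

I'd replace the three sequential rounds with one standard panel per leader, built in parallel, and allow one small follow-up. The waiting between rounds probably costs you more than the construct count.

First, go through the finished leaders and ask which constructs supported the conclusions and what forced each extra round. If it was poor signal, settle the fusion boundaries earlier. If it was a wrong structure, put more effort into alignments and covariation. If it was waiting to design rescues, order them alongside the disruptions.

Start by testing just wild type and a binding-dead mutant for all six, ideally with two fusion junctions each. Use transcriptional fusions for terminator switches and translational fusions where the ribosome binding site is controlled. This catches unresponsive leaders before you've spent a panel on them.

For each one that works, order a core of about 18 to 20 constructs. I'd include those two controls, a second pocket mutant, locked-on and locked-off versions, and two disruption and rescue sets for each of the two decisive helices, with each set comprising both single-side mutants and the double. Having two sets means one misfolding design won't cost a round. Fold every candidate in both states before ordering, since switching bases often have two partners.

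If you break an antiterminator by flipping pairs in an intrinsic terminator, order one, two, three and four flips from each end of the shared segment. Even a handful can damage the terminator despite intact pairing, turning an expected locked-off mutant on. The limit may differ between leaders, so give wild type and each flip mutant a matching construct lacking the aptamer and the antiterminator's upstream strand. Rely on the smallest mutants that lock the switch off and still terminate like wild type in that control.

Buy them all as synthetic fragments and clone by Golden Gate into one reporter vector with a dropout marker, working in plates and sequencing two colonies each. Assay three independent cultures with and without saturating ligand, with the same reference strains on every plate, and save full dose responses for the informative mutants. Decide beforehand what counts as loss and rescue, so you know when to stop.

Pooled sort-seq is better if the structures are uncertain or you want hundreds of variants per leader, provided you have a sorter, though it still needs individual validation. For a single puzzling leader, SHAPE probing is usually quicker than more guessing. I'd take two leaders through the panel first, then adjust it and run the other four together.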